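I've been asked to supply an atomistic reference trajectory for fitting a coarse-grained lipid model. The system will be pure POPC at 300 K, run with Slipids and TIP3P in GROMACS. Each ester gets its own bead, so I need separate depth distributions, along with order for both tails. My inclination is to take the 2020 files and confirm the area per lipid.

On reflection, that would hand the fit a defect. In this system the update places both esters at equal depth and worsens sn-1 order, even as it improves headgroup and glycerol order. My area check would miss this, since both versions give the same area. I can't say whether the glycerol refit or a bad torsion in the release or topology is to blame, but the original parameters avoid the trouble regardless. I'll generate the reference with original Slipids POPC and both cutoffs at 1.4 nm.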